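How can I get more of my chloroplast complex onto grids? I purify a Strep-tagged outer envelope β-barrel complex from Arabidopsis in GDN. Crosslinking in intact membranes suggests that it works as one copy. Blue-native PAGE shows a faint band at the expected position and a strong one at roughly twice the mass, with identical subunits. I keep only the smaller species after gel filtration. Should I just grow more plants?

Doubled bands like this can arise when extraction frees complexes to stick together through exposed surfaces. Growing more plants would leave you discarding the same proportion, so try preventing the pairing first.

Put 200 mM arginine in the solubilization buffer before the detergent, recheck the pH, and keep it in the affinity washes and elution. Work cold and omit it during gel filtration. Early addition matters because nobody has established that it undoes existing dimers.

Run preparations with and without arginine on blue-native PAGE, including the concentrated samples. Take the lowest dose that gives mostly single copies, verify the subunits by SDS-PAGE, and watch for leftover pairs in class averages.

The evidence comes from one fungal complex, so yours may need another additive. To find candidates, heat purified protein with each from 20 to 95 °C at 1 °C per minute, tracking aggregation and unfolding beside buffer and water controls. Stability does not reveal copy number, so add each hit at extraction and let the native gel decide.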